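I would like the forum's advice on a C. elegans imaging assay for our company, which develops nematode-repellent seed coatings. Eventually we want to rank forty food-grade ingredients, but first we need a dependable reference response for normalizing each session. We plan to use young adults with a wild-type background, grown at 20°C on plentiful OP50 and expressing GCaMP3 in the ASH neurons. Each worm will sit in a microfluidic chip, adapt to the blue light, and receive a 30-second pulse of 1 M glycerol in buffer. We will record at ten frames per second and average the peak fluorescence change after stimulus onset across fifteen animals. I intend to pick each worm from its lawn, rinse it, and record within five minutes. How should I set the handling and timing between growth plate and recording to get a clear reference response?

What sets the size of this peak? Glycerol drives calcium into ASH, adaptation and clearance oppose it, and feeding state adjusts the sensitivity. I therefore need to consider everything the worm experiences after leaving its lawn.

Would a longer rest improve the response? It might allow recovery from picking, but food-related dopamine and serotonin signalling generally enhance ASH responsiveness. Resting off food could exchange a little handling stress for a weaker signal. Your animals are well fed, so I see no reason to add a fast.

Could five minutes already be too long? Some enhancement by food can fade within minutes, so worms recorded at two and five minutes might differ. However, 1 M glycerol is a strong stimulus that activates ASH without food present. That argues for a consistent interval, with no need for bacteria in the chip.

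Would more light adaptation help? ASH responds to blue light itself, so that transient must settle, but prolonged exposure risks bleaching and damage. Your adaptation step covers this if it ends with a stable baseline.

Could the stimulus defeat the measurement? Repeated pulses would depress the response, but each worm gets one. Adaptation during that pulse matters little for its initial peak. A nearly saturated response could hide modest sensitivity changes, but it would still give the clear reference you want.

So what would I do? I would keep your plan: pick each worm directly from its lawn, rinse briefly, load, and adapt to the light for a fixed period of about 90 seconds. My one precaution is to start recording at the same time after picking for every animal, just inside five minutes. I am fairly confident that you will see a clear calcium rise within seconds in most worms and a dependable mean across fifteen.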